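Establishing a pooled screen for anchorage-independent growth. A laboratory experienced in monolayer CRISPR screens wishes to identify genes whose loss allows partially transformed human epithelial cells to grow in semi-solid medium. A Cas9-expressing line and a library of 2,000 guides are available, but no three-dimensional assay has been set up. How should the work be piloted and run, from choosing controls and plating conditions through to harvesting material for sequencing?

First establish a window between non-targeting guides and a positive control, such as PTEN or NF2 knockout. Pilot 5,000 to 50,000 cells per six-well well in 0.35% low-melting agarose over a 0.6% base for three weeks. Choose the highest density with low background, then confirm that a 1% positive spike enriches. Rich medium can raise background, so if controls grow in mammary cells with TERT, small T and RAS, try withholding EGF, insulin and hydrocortisone for the first three days. Methylcellulose over ultra-low attachment plastic eases recovery but permits more aggregation.

Transduce at an MOI of 0.3, select, and allow ten days for editing. Plate two million cells per replicate in triplicate, scaling by area. Keep a starting pellet and parallel monolayers to identify general growth advantages.

Recover colonies using agarose-dissolving buffer, rehearsing the DNA extraction beforehand. Amplify guides, compare arms with MAGeCK, and retest genes supported by several guides, because single large colonies can dominate reads.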